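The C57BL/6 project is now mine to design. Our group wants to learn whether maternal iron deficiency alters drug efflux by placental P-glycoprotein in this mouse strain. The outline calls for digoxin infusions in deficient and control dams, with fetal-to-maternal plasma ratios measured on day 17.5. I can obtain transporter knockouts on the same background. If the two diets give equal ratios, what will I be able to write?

A quick claim that iron deficiency spares the pump could confuse an unresponsive probe with an unaffected placenta. In late-pregnant FVB mice, even total P-glycoprotein loss leaves digoxin's fetal ratio almost unchanged, despite raising its maternal brain ratio about fortyfold and paclitaxel's fetal ratio several-fold. Whether C57BL/6 behaves likewise is an open question. If it does, my diets would look equal even with the pump gone, so validation comes first.

1. I will arrange a few wild-type and knockout pregnancies, all for day 17.5. Knockout dams need knockout sires, since the barrier is fetal tissue.

2. I will infuse 230 µM digoxin subcutaneously at 1.0 µL/h for 72 hours, then measure fetal plasma and maternal brain, each relative to maternal plasma.

3. If the knockout fetal ratio is several times higher, digoxin stays. If both ratios are flat, I will recheck the genotypes and assay. If brain alone responds, I will try paclitaxel and confirm that it separates the genotypes.

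4. For paclitaxel, I will start with Taxol diluted in water to 3.51 mM, given subcutaneously at 1.0 µL/h for 48 hours. I want quantification at 0.2 ng/mL, because wild-type FVB fetuses reach only a few percent of maternal levels.

5. For unbound paclitaxel ratios, I will separately dialyze 100 µL of each plasma, containing 26 nM drug, against 350 µL of phosphate-buffered saline at 37°C for 12 hours. Each free fraction is buffer concentration over plasma concentration. I will multiply the total ratio by the fetal fraction and divide by the maternal one. A result below one will not itself prove efflux.

6. I will retain stage-matched knockouts in the diet study. Detecting complete loss does not establish sensitivity to partial loss, so equal ratios will not exclude a modest decline.

I will order the pilot matings now and start the diets once a probe passes.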